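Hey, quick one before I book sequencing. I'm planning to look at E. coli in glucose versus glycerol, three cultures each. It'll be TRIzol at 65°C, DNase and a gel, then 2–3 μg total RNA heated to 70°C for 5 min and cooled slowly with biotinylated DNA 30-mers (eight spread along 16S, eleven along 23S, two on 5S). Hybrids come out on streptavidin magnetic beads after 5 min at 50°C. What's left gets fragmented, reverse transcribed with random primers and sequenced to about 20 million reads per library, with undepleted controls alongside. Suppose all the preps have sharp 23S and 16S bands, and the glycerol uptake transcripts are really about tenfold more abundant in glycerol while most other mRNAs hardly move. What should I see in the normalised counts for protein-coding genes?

The main question is whether depletion could treat your two conditions differently. Probe capture misses rRNA fragments that lack a probe site, so degraded RNA can leave a lot behind. Your sharp bands and multiple probes along each large rRNA make that unlikely to matter, particularly as you fragment after capture. Even uneven depletion would mostly cost depth. If a library were still half rRNA, you would have up to roughly 10 million other reads for about 4,300 genes, which is plenty for a tenfold change.

The probes could also pull out a few mRNAs through partial complementarity. With only 21 specific 30-mers this should be uncommon, and losing the same fraction of a transcript in both media cancels in the ratio. Hiding your effect would take about tenfold greater loss of those particular transcripts in glycerol, and there is no reason to expect that.

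Finally, strongly induced genes take reads from everything else. Even if they rose from 0.5% to 5% of mRNA, the others would fall by only about 5% under total-count scaling. Median-of-ratios or TMM normalisation handles that well when most genes are stable, as you stipulate.

You should see the glycerol uptake genes, such as glpF and its operon partner glpK, about tenfold higher in glycerol, a log2 fold change near 3.3, with most other protein-coding genes clustered around zero. Calculate the size factors from protein-coding counts so that residual rRNA doesn't influence them. The undepleted controls should give about the same fold changes, with more noise for weakly expressed genes because only a few percent of their reads will be mRNA. I'd go ahead and book the sequencing.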